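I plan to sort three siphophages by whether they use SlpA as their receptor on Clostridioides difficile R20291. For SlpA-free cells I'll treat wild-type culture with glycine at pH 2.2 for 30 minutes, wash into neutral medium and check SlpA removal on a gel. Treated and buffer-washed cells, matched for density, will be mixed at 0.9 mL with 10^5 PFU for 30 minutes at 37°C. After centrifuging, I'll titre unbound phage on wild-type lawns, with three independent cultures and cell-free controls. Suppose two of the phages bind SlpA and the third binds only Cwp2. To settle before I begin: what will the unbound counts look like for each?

All three phages will probably look alike. Unbound counts should be low with buffer-washed cells and high, approaching the cell-free control, with glycine-treated cells. If adsorption is efficient, that means roughly 10^3–10^4 PFU remaining with washed cells and nearly the full 10^5 with treated cells. The Cwp2 phage would therefore be wrongly classed as using SlpA.

The reason is that low-pH glycine does not remove SlpA selectively. SlpA and Cwp2 belong to the same family of cell wall proteins, anchored noncovalently to the polysaccharide PSII through CWB2 domains. The treatment releases Cwp2 and other family members along with the S-layer, so all three phages lose their receptor. A gel confirming SlpA removal would not establish that anything else had stayed behind, and the extract should contain a Cwp2 band too. Incomplete stripping or some resynthesis could allow residual binding, but would not reliably separate the two receptor types.

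As planned, the assay can show only that adsorption depends on acid-extractable or acid-sensitive surface material. To sort the phages, I should compare wild type with an SlpA-deficient mutant and its complemented strain, checking that Cwp2 remains on the surface, and include a cwp2 knockout. The two SlpA phages should lose adsorption on the SlpA mutant, regain it on complementation and bind the cwp2 knockout normally. The third should lose adsorption on the cwp2 knockout.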